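How much can a well-behaved reference tell you about an unfamiliar sample? When sequencing avian reovirus, a strain adapted to laboratory culture gives abundant viral reads after a simple cleanup. Field isolates treated identically often give very few, possibly because they contain less virus. A forecast built on the reference silently credits other samples with its properties.

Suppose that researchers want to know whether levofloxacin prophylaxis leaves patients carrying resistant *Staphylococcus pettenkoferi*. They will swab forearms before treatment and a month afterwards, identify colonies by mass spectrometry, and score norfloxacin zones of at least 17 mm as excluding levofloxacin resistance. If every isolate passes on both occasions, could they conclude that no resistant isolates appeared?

This plan also lets familiar cases speak for an unfamiliar one, which goes wrong when they differ in the quantity being judged. The better-known staphylococci behind the cutoff are the laboratory strain, and *S. pettenkoferi* is the field sample. Here, though, the mistake would be invisible, since every plate would look reassuring while resistance went uncounted.

They could not draw that conclusion. The clear zone around this species' disc is typically about 36 mm, which is probably why levofloxacin-resistant isolates can retain 22–25 mm and pass. The researchers should keep the diameters and, for any well below normal, measure the lowest levofloxacin concentration that stops growth. Roughly 30 mm is a cautious, unvalidated trigger, and a result above 1 mg/L means resistance.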